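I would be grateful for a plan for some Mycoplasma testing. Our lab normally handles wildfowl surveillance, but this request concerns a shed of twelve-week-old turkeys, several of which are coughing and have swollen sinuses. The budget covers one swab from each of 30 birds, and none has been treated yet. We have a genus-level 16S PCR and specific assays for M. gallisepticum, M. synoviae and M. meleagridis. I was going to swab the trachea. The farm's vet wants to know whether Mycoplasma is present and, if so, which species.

A swab gives a positive PCR when it rubs a colonised surface and carries away enough DNA to amplify. The right site is therefore wherever the organism lives in that host. In apparently healthy wild geese, mycoplasmas live mainly in the cloaca and reproductive tract, so airway swabs miss most carriers and a cloacal swab is needed. You have turkeys with respiratory signs. The leading mycoplasma suspect, M. gallisepticum, colonises their airways, so your tracheal plan is right.

1. Sample before any antibiotic is given. Choose birds from across the shed, favouring those that have recently developed signs.
2. Have an assistant hold each bird with its beak open. Pass a fine sterile synthetic swab through the glottis as it opens, rotate it gently against the tracheal lining, and withdraw it promptly.
3. Put each swab in its own labelled tube of PCR-compatible medium. Keep the tubes cool, and freeze them that day at −20 °C or below if extraction must wait.
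4. Extract DNA alongside a blank. Run the three species assays with positive, no-template and internal amplification controls. Dilute or re-extract inhibited samples and repeat them before calling them negative.
5. If those assays are negative, run the genus PCR and sequence any product. Interpret it cautiously, because some airway mycoplasmas are incidental.
6. Report positives divided by birds tested for each assay, stating that these were tracheal samples. Since you favoured sick birds, that fraction will not estimate prevalence across the shed.

Send the results to the vet promptly, as M. gallisepticum may be reportable locally. DNA detection alone does not prove the cause of the illness, so the vet should weigh it with the clinical findings and test for other respiratory agents in parallel, including avian influenza and avian metapneumovirus.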